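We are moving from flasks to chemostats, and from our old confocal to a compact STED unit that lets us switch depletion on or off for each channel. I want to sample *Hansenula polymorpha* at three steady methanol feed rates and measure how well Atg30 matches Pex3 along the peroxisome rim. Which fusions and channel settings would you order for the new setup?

Switch depletion on for Pex3-Halo, labelled with silicon rhodamine, and leave it off for Atg30-GFP, recording both together. Depleting both is tempting, but Atg30 looks dim and dotted in STED even with HaloTag, probably because each spot contains few molecules. Its whereabouts remain visible, yet a profile needs more signal. Noise lowers r, so a feed rate that changes Atg30 abundance could appear to change its match with Pex3.

Your answer will have confocal resolution. Trace each STED ring, correlate the two smoothed profiles, and plot r against Atg30 intensity for every feed rate.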